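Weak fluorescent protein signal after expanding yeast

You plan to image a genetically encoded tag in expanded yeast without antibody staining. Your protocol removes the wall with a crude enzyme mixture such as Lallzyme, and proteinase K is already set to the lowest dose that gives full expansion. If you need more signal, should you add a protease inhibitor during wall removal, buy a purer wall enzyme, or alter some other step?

Leave the wall enzyme uninhibited and recover signal elsewhere. When fission yeast receive minimal proteinase K, PMSF in the Lallzyme incubation replaces even, fivefold enlargement with a mix of unswollen, deformed and two- to threefold enlarged cells. Lallzyme carries a little protease, which appears to do part of the digestion that expansion requires. A purer enzyme needs its own titration: β-glucuronidase, with no detectable protease, can support full expansion, but might not at your lowest dose.

Work through these steps, using the fission yeast conditions as a starting point.

1. Determine proteinase K activity from the tyrosine it releases from casein. New enzyme can be a third below specification, and too little ruins expansion just as the inhibitor does.

2. Drop any Triton treatment that precedes wall removal. With one mScarlet-I fusion, this preserves the third or so of the signal otherwise lost over those steps, and expansion is unaffected.

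3. Incubate with Lallzyme at 30°C for two hours. Either 10 or 100 mg/ml may be the appropriate amount, so find out with your own lot.

4. After the gel sets, apply 3 U/ml proteinase K with 0.2% Triton for 30 minutes at 37°C.

5. When these steps work, supplement subsequent gels with 0.05% fresh glutathione. The benefit is modest and varies. Adding more only softens the gel, which fails to set at 0.4%.

6. Measure retention for your fusion. Low proteinase K, no early detergent and glutathione together about double it for that mScarlet-I fusion. GFP and mEos2 remain visible, whereas mCherry and PAmCherry do not.

7. Test any altered wall treatment beside the current one on a single fixed batch, at minimal and higher proteinase K. Pair any inhibitor with a solvent control, and retitrate after changing species, enzyme or lot.

Reject conditions that expand unevenly, and use the brightest of those that remain.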